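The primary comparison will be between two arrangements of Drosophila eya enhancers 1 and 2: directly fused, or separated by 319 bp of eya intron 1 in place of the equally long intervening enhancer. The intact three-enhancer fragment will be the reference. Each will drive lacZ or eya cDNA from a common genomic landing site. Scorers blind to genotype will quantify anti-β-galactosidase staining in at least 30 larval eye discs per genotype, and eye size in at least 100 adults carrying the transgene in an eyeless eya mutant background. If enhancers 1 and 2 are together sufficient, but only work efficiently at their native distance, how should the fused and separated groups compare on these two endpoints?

The separated group should outperform the fused group on both endpoints. Its discs should show β-galactosidase staining close to the intact reference in strength and pattern, and its adults should have eyes restored to about the reference size. The fused group should show weaker or more restricted staining and smaller eyes, with little or no rescue if the loss of activity is severe.

This follows because the 319 bp replacement preserves the native distance while removing the middle enhancer, whereas fusion removes both. The common landing site holds position effects constant. Regulatory activity in the intron fragment could in principle imitate a spacing effect, but an unrelated piece of that length is unlikely to recreate the reference pattern and rescue by chance.

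The two endpoints need not differ in proportion, since modest eya expression may support appreciable eye growth. We will therefore read a separated group near the reference, with the fused group below both, as support for enhancers 1 and 2 being sufficient when properly spaced.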